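A fly geneticist would naturally assume that a fertile male separates his sperm properly, especially if the actin cones that do the job travel normally. Yet cones can move without wrapping each sperm in membrane, while the successful bundles sustain fertility. Electron microscopy exposes the failures.

Similarly, stem cells being turned into midbrain progenitors can widely express three expected markers while few express EN1, which a complete midbrain identity also requires. In both fields, the convenient check is passed before all the requirements are met.

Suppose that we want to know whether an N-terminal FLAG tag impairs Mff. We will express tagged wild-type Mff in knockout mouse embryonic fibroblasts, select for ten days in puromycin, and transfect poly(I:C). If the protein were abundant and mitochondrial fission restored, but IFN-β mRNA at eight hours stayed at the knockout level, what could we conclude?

Begin by separating what is seen from what is needed.

| System | Reassuring sign | Further requirement |
|---|---|---|
| Sperm | Moving cones | Membrane enclosure |
| Progenitors | Three markers | EN1 |
| Add-back | Protein and fission | Mff able to support MAVS signalling |

The mechanisms differ, but each sign overstates success. Here, believing the add-back otherwise complete, we could condemn a harmless tag.

Nothing about the tag's effect on signalling follows yet. Stable wild-type Mff can itself fail to rescue IFN-β, probably because its AMPK site, serine 146, becomes excessively phosphorylated, which favours fission over signalling. Compare the ratio of phosphorylated to total Mff with that in parental cells. Then express the same construct transiently, stimulating at about 24 hours. IFN-β above the empty-vector knockout would show that tagged Mff can signal.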